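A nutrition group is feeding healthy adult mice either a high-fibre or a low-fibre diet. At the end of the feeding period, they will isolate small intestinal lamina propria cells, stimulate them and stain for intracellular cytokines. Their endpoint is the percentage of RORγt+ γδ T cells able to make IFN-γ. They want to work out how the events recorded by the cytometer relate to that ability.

Begin with what creates a positive event. A cell must be capable of making IFN-γ, receive signals that induce it, and retain the protein. Approximately, then:

Observed percentage = capable percentage × fraction of capable cells induced + background.

The stimulus sets the middle term. In this population, it is close to zero with PMA/ionomycin alone or anti-CD3 alone, so both diets could appear negative whatever their effects. Priming is therefore necessary.

Next, divide the responders into those making IFN-γ without IL-17A and those making both. IL-12 and IL-23 reveal the first group about equally, but IL-23 reveals more of the second. Choosing IL-12 for its reputation thus shrinks the sum and distorts its composition. A plausible reason is that these cells gain Tbet while keeping their type 3 identity, including the IL-23 receptor.

The procedure follows from this. Incubate the cells in complete medium at 37°C with mouse IL-23 at a final 40 ng/mL for 3 hours, leaving transport unblocked. To trigger production and trap the protein, add PMA to 50 ng/mL, ionomycin to 750 ng/mL and monensin as GolgiStop to 1 µL/mL. After 3.5 more hours, wash in cold PBS, stain for viability and surface markers, then fix, permeabilise and stain for RORγt, IL-17A and IFN-γ.

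Estimate background from an aliquot given only monensin, and calculate:

Inducible percentage = 100 × (double producers + IFN-γ single producers) / live RORγt+ γδ T cells − background percentage.

An unprimed aliquot given PMA, ionomycin and monensin shows what priming contributed. If the primed cells are also negative, check IL-23 activity and Tbet expression.

Because the induced fraction may still be below one, report both subsets together with the stimulus. Support for preferring IL-23 is thin and comes from steady-state mice, so measure the difference on each diet with a matched well primed with 20 ng/mL IL-12.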